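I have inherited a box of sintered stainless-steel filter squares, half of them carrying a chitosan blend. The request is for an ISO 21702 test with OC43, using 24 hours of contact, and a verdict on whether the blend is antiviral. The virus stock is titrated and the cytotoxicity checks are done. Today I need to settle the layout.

What would I conclude if coated and bare squares came out equal? Very little, because steel filter alone can take four or five log off OC43 in a wet day. A time-zero recovery would reveal the loss, but could not distinguish steel from ordinary decay.

So I need three empty sterile plastic dishes too, sharing the inoculum, film, incubation and recovery. With mean log titres per cm², baseline minus plastic gives me decay, and plastic minus bare gives me the steel's share. Bare minus coated remains the standard result. I will also report plastic minus coated, flagged as nonstandard and possibly including exposed metal.

I should reserve some 2.5 cm squares. If the steel is active, I will dry 75 µL on each surface, plastic included, uncovered in the cabinet for roughly three hours, then recover and titrate. Only if bare steel then tracks plastic will I credit the difference to the blend.

Little is known about other filters, so mine may behave differently. Pores could also retain virus, so I will write "reduced recovery".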